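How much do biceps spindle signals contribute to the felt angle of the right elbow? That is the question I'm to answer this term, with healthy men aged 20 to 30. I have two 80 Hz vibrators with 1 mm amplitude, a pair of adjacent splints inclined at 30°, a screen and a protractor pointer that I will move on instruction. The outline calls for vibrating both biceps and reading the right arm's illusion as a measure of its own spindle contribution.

A judgement of one hidden arm can carry an influence from the other, even when it is given through a pointer. With the forearms still and parallel, as these splints would hold them, vibrating the left biceps as well makes the right elbow's extension illusion about 2–3° smaller. Following the outline, I would miss roughly a fifth of the response that I mean to attribute to the right arm's spindles.

Why should that happen? The likely explanation is that the brain partly relies on the difference in stretch signals when the arms line up. It could instead be that a vibrator buzzing close by distracts the volunteer or interferes through touch. My layout doesn't hang on the answer, since rotating the left arm away removes most of its influence on either account.

So the left splint goes outward, at 90° to the right one and still inclined at 30°. I'll leave it there throughout, take a pointer reading with the vibrators off and another after 30 seconds with them running, and use the difference as my measure.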